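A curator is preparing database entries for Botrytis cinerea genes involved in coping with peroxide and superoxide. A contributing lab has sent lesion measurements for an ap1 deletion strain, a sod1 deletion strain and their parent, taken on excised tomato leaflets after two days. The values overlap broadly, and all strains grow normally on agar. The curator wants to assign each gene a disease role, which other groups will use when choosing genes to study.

Question 1. Every measurement comes from excised tomato. Why does that matter?

Answer. This tissue can mask detoxification defects, including those of ap1 mutants, so "no disease role" could mislead users.

Question 2. What should the curator request?

Answer. Request simultaneous inoculations including attached bean, Nicotiana benthamiana and Arabidopsis. Model strain, host and strain × host, accounting for run and plant. If the interaction is supported, annotate by host.

Question 3. What would justify "protects against host oxidants"?

Answer. The mutant/parent lesion ratio should be higher on burst-impaired Arabidopsis than on normal plants. Bigger lesions alone are insufficient, because the parent benefits too.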